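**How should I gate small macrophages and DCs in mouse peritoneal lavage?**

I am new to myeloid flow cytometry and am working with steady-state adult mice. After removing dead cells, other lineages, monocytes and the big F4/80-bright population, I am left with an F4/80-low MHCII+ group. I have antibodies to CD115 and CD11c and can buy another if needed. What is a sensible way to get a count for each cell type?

**Best answer**

Buy anti-RELMα. Your two markers handle the easy cells: CD115+ CD11c− means macrophage, and CD115− CD11c+ means conventional DC. The trouble is the quadrant positive for both. People often call it macrophage because of CD115, but it also contains apparent DCs, so one total is inflated by exactly what the other loses. CD64 fails to untangle it, and CD206 leaves overlap.

Stain the surface with chilled cells, then fix and permeabilize for RELMα, gating against a matching fluorescence-minus-one sample. In each animal, calculate:

- Macrophages = CD115 single positives + RELMα+ double positives.
- DCs = CD11c single positives + RELMα− double positives.

Your CD115 single positives should show that the stain worked, while CD115− DCs should stay essentially blank. Ly6C on a RELMα− double positive suggests a developing monocyte.

The evidence is fairly thin, so do not claim purity without further checks, such as CCR2 or Flt3L dependence. Revalidate after any treatment, because type 2 cytokines induce RELMα and inflammation brings in monocytes without it. Fixation also rules out live sorting.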